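Biochemists studying bacterial shell proteins tend to assume that C-terminal tags are safe, since many family members accept them. Yet tagging both CcmK3 and CcmK4 there makes their association look weak, probably partly through cleavage of CcmK4. A label's good record elsewhere does not guarantee its behaviour in a new combination.

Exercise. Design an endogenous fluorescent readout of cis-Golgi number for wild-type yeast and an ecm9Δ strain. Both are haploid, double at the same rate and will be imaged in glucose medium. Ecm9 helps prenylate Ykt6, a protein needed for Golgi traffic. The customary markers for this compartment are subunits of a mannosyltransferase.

Solution. The customary markers earned their reputation under different conditions. Adding material to a protein can compromise it, and another alteration may expose the damage. Here Anp1 and Mnn9 correspond to CcmK4, and the deletion is the second alteration. Their fusions probably work too poorly for this mutant, leaving you without a strain. Switching ends helps CcmK4, but cannot cure a further fault: ecm9Δ loses these enzymes from its Golgi, so cisternae could go uncounted.

Do not let the doubling time reassure you. Pick a protein outside the impaired pathway that has been tagged in this mutant, namely Yol107w with C-terminal 3×EGFP. Check its cis location against Anp1 in wild-type cells, and quantify whole-cell and punctate signal in each strain before interpreting numbers.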